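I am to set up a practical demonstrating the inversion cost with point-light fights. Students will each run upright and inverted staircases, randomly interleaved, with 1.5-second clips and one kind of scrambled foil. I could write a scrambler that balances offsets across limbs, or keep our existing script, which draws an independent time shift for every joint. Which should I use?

Practice effects come to mind first, but interleaving spreads them over both orientations.

What I need to know is whether the foil retains the quality that inversion weakens, because then both alternatives could suffer equally. That is probably why shifting limbs as units gives almost no cost: the figure still looks human. A class using such foils would see nothing to discuss.

That failure requires limbs whose joints stay in step, however. Our script moves shoulder, elbow and wrist separately, so the limbs are already disrupted, and shifting individual joints is an established way to get the cost. Balancing offsets probably matters mainly for matching a second kind of foil, which we won't have. I will keep the existing script.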